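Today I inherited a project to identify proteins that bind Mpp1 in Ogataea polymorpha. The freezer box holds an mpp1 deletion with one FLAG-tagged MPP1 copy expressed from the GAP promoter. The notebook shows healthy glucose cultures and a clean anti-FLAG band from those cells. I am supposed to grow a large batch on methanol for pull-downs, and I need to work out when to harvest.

The only MPP1 copy is behind GAP, and every check was done on glucose. Methanol normally boosts this activator, while GAP-driven supply can sink. In related yeasts, that means weak target expression and slow or absent growth, though I must test the severity in Ogataea. Before scaling up, I will compare one to three copies with a native-promoter complement, measuring MPP1 and target RNA through four hours on methanol, then growth and formaldehyde over several days. Extra copies might rescue growth without normal responsiveness to methanol concentration, so I favor the native promoter for physiological pull-downs.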